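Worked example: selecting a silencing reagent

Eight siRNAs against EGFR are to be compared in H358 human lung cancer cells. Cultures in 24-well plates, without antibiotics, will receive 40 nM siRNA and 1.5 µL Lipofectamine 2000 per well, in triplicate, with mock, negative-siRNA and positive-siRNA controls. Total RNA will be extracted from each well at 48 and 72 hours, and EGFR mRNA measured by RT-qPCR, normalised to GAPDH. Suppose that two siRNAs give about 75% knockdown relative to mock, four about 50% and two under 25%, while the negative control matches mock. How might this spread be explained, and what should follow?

RT-qPCR measures the amount of one short stretch of EGFR RNA relative to GAPDH, pooled over all cells in the well. Without sequence-specific silencing, the eight siRNAs should resemble the negative control. That control matches mock, so a general response to duplex delivery is an unlikely source of the reductions.

Incomplete transfection deserves consideration, because untransfected cells contribute their full share of message. However, 75% knockdown requires delivery to roughly three quarters of the cells or more, even if silencing within them is complete. Similar duplexes delivered with the same lipid should enter about equally well. Delivery may therefore cap the best two and conceal a difference between them, but it would have to vary about threefold between duplexes to explain the weakest, which is unlikely.

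The amplicon can also survive on a fragment of cleaved mRNA, making a useful siRNA look weaker depending on where it cuts relative to the primers. Such fragments are usually degraded quickly, although persistence could reorder some of the lower candidates. It would understate silencing, so it cannot explain away the two strong results. A second amplicon would be worthwhile only if the weaker reagents needed definitive ranking.

The spread is most plausibly ordinary sequence-dependent variation in potency, arising from guide-strand selection, loading into Argonaute and accessibility of the target site. The two siRNAs giving about 75% knockdown should go forward, with the four intermediate ones held in reserve and the weakest two set aside. The next steps are to confirm loss of EGFR protein at about 72 hours and to titrate down from 40 nM to the lowest effective dose. Both leading siRNAs should then be used separately in functional experiments, since agreement between independent sequences supports an effect due to EGFR loss.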